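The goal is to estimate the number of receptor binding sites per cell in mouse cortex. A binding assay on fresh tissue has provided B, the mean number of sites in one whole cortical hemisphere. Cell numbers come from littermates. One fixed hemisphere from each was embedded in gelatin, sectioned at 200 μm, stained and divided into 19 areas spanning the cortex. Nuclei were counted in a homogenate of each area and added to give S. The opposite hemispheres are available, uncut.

Let the cortex contain N cells. Only a fraction r survives sectioning and dissection, so S = rN. Even without visible loss, r can be around 0.7, making B/S about 40% too high. Assuming symmetry, counting the opposite cortex whole with matching boundaries gives N, and hence F = 1/r = N/S for each mouse. Sites per cell therefore equal B divided by the mean of FS, which is the mean intact count. Until that is measured, divide B by 1.4 times the mean S, labeling it an estimate from a thinly supported, borrowed factor.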